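# Identifying betacyanins when the host supplies the sugar

When you engineer a pigment pathway and leave glucosylation to the host, the sugar can end up at an unexpected position. In Nicotiana benthamiana leaves transiently expressing beet CYP76AD1 and DODA1 without an added glucosyltransferase, the main betacyanin is gomphrenin I, as judged by retention time against a standard. This is the 6-O-glucoside of betanidin. Betanin, the familiar 5-O-glucoside, is present in traces at most. The gomphrenin I comes with betaxanthins in varying proportions, and is much less abundant than betanin from the complete pathway.

Both isomers give [M+H]+ at m/z 551.1 and absorb maximally at 538 nm. Calling the peak betanin from mass and absorbance alone therefore names the wrong compound.

## Why it happens

A host enzyme probably attaches glucose at position 6. One possible explanation is that a flavonol glucosyltransferase also accepts betanidin. Another is that a host enzyme glucosylates the precursor cyclo-DOPA before the pigment forms. The advice is the same either way.

## What to do

1. Infiltrate the two-gene mix alongside a control that also expresses the betanidin 5-O-glucosyltransferase Db5GT. Use 35S-driven genes and Agrobacterium cultures diluted to OD600 0.2. With Db5GT, betanin is the main betacyanin peak, and usually the only one.
2. Run both extracts beside betanin and gomphrenin I standards. An RP18 column resolves the isomers at 0.6 ml/min with 2–22% acetonitrile in 0.1% formic acid over 20 minutes.
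3. Assign the peaks by retention time, together with mass and absorbance. Expect the main two-gene betacyanin to match gomphrenin I and separate from the control's betanin. If it matches betanin instead, confirm that your column resolves the two standards before accepting that identity.

## How far it reaches

This holds for transient expression of the two beet genes in N. benthamiana leaves. Don't assume that it carries over to other hosts, stable transformants or other CYP76AD and DODA genes. Check those against both standards first.

## When the usual reading is right

With the complete pathway, including Db5GT, the main betacyanin is betanin in both N. benthamiana leaves and tomato fruit. If you only need to know whether a betacyanin formed, mass and absorbance suffice.

## The decision

If you want betanin, co-express Db5GT. If you leave glucosylation to N. benthamiana, expect a low yield of gomphrenin I, and name the product only after comparing its retention time with both standards.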